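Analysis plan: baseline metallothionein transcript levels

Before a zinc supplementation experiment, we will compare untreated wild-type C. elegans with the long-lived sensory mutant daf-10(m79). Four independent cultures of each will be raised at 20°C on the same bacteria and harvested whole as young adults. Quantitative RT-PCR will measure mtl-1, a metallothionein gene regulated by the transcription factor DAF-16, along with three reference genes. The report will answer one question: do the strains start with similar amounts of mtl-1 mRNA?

Most people would begin with an ordinary ΔΔCt comparison, and we will use exactly that.

This measurement misleads when it is used to decide whether a phenotype needs DAF-16. Whole young adult daf-10(m79) worms at 20°C show no rise in mtl-1 or its fellow reporter sod-3, even though most of their lifespan gain requires the factor. Questions of that kind call for a daf-16 null background. Our report concerns the amount of the transcript itself, which the assay measures directly, whatever regulates it.

For each culture, we will average the technical replicates and subtract the mean reference cycle threshold (Ct) from the mtl-1 Ct to obtain ΔCt. The mutant's mean ΔCt minus the wild-type mean gives ΔΔCt. With amplification close to doubling each cycle, relative abundance is 2^(−ΔΔCt). We will calculate a 95% confidence interval on the Ct scale, treating cultures as the replicates, and convert its limits in the same way.

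We will report that ratio and interval as the baseline and proceed to the zinc treatments with these two strains.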